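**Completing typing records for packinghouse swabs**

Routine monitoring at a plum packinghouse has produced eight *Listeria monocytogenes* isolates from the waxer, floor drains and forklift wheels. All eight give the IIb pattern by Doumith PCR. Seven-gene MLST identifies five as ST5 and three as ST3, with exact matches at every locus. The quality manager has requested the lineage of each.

Serogroup PCR detects marker genes, and the IIb marker, ORF2819, occurs in some lineage III strains as well as in lineage I. This matters when a IIb isolate has a novel sequence type, particularly in fruit packinghouses, where lineage III can be common. Here every isolate has an established type, so the usual reading holds.

1. Look up each type in the MLST database, because a known type carries a known ancestry. ST5 belongs to clonal complex 5 and ST3 to clonal complex 3, both in lineage I.
2. Check that the serogroup fits, since a conflict could indicate a sample mix-up. IIb is the expected pattern for both types.
3. Proceed without building a tree. Phylogenetic placement is needed for profiles that differ from all known types at two or more loci, and these match exactly.
4. Report all eight isolates as lineage I. List the sequence type, clonal complex and PCR serogroup beside each, so that the manager can see what supports the assignment.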